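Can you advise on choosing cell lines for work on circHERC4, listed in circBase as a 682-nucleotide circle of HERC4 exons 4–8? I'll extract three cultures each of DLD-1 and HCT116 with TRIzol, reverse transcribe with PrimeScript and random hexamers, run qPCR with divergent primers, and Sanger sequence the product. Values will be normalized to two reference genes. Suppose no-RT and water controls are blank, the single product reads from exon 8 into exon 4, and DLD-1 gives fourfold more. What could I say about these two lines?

You could say that both lines express the circHERC4 back-splice junction and that DLD-1 has about four times as much as HCT116 under your culture conditions. That makes DLD-1 the natural choice for knockdown and HCT116 a sensible one for overexpression.

Divergent primers should not amplify ordinary linear HERC4 mRNA, and a single product reading from exon 8 into exon 4 is exactly what the annotated circle predicts. The blank controls argue against genomic DNA and reagent contamination, and random hexamers suit an RNA without a poly(A) tail.

Reverse transcriptase can travel around a circle more than once, which might inflate the junction count. However, the same circle is being copied by the same enzyme in both lines, so any inflation should cancel in the ratio. Fourfold is about two cycles, well beyond normal technical scatter, and three cultures with two reference genes are adequate for this comparison. You can choose your lines on that basis.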